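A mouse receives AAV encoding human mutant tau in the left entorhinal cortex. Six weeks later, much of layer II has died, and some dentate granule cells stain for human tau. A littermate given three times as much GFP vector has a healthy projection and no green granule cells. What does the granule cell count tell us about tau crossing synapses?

A granule cell can acquire tau or the vector encoding it. Thus, count = P + V, where P cells only imported protein and V cells were transduced.

If dying terminals release vector, as indirect evidence suggests, V scales roughly with axonal vector load × fraction of terminals lost.

For GFP alone, that fraction is zero, so tripling the load still predicts nothing and cannot favor P. With toxic tau, V could be the whole count.

Therefore, co-inject GFP and toxic tau vectors, matching the control's total particles. Green granule cells indicate nonspecific spread, and transgene RNA within them supports V.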